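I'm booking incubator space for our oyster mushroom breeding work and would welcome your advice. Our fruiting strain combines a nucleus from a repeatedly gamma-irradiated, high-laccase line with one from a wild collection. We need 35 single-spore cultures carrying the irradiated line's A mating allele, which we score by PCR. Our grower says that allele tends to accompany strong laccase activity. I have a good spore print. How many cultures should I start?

Most people would double 35 and start 70. However, irradiation can cause rearrangements and harmful mutations that kill spores, leaving linked alleles scarce even in a random sample. An association with strong laccase activity says nothing definite about overall abundance.

Genotype 50–100 unselected cultures from this print, including slow growers, and calculate the carrier fraction, p. You will need 35/p cultures on average, or 140 if p is a quarter. For roughly 95% assurance, find the smallest n with np − 1.645√(np(1−p)) ≥ 34.5, then divide by your establishment rate before booking space.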